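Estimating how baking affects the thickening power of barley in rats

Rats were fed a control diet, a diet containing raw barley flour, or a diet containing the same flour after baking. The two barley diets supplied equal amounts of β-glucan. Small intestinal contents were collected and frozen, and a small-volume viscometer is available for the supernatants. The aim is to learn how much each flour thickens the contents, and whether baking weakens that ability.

Start with what produces a reading. Supernatant viscosity reflects a background, B, plus an increment, G, from dissolved β-glucan. Frozen storage appears to aggregate the polymer, leaving only a fraction, f, of that increment. As simple bookkeeping:

Thawed barley − thawed control = (B + fG) − B = fG.

Because f can be near zero, this obvious comparison can show nothing even when G is very large. Both flours would then seem equally inactive.

Heating brings back an increment, R. It also raises the background to H, which is roughly 2B. Subtracting an unheated control would leave R + H − B, wrongly crediting the background rise to barley. Assuming similar backgrounds across diets, heating both groups cancels it:

Heated barley − heated control = (H + R) − H = R.

The procedure follows from this.

1. Thaw and mix all samples, including controls, saving some whole material.
2. Centrifuge at 12,000 × g for 10 minutes and halve each supernatant.
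3. Keep one half unheated. Seal the other, incubate it for 10 minutes at 80°C, mix and cool.
4. Read both at a fixed temperature and shear rate, such as 20°C and 129 s⁻¹, with a cone that allows for increases beyond a hundredfold.
5. Report both, calculate R for each flour and compare the flours, using a gamma model with a log link for the wide scatter.

Nothing here guarantees that R equals G. It represents recoverable thickening in the liquid phase, and the aggregation account remains a hypothesis with little evidence behind it. Test recovery in rats by measuring a few samples fresh and calculating stored divided by fresh viscosity. Test whether R comes from β-glucan by seeing whether lichenase removes it from a heated, cooled aliquot. Since aggregates might be lost in the pellet, also pilot heating before spinning, which may itself extract previously undissolved polymer, and then keep one order throughout.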